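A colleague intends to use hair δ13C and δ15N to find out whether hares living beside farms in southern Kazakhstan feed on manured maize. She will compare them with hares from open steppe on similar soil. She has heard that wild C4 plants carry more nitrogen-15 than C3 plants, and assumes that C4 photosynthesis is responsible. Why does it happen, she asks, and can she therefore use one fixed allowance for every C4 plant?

The pattern is known from ungrazed grassland in semi-arid northern China, where summer leaves of wild annual C4 herbs average about 2‰ above those of biennial and perennial C3 herbs. The cause is unsettled. The two groups may take up or metabolize nitrogen differently, but the C4 herbs are also weedy annuals, so life history could be responsible instead.

A fixed allowance won't serve. Amaranth sits well above saltwort and foxtail grass, and results vary between labs, some of which find C3 plants higher. Yet she cannot ignore the matter, because hares eating wild C4 weeds could rise in both isotopes without touching maize. I recommend four additions to her plan.

1. Measure δ15N and nitrogen concentration in the hares' main C3 and C4 food plants at several unmanured sites. Compare neighboring plants, since site differences can exceed the gap. Calculate D as C4 minus C3 δ15N, weighting species by their likely contribution to dietary nitrogen.

2. Estimate each group's C4 fraction, f, from hair δ13C. If the plants differ in nitrogen concentration, replace f with f × N4 / (f × N4 + (1 − f) × N3), where N4 and N3 are the C4 and C3 concentrations.

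3. For comparable hares sharing a baseline, calculate the difference that wild plants would produce, D × (f_farm − f_steppe), keeping the sign of D. Skip the correction if D is tightly around zero. If D is too noisy, report whether the conclusion holds under positive, zero and negative offsets.

4. Subtract this from the observed farm-minus-steppe δ15N difference, carrying through the uncertainty in D, diet and group means.

If the remainder is indistinguishable from zero, she should report that wild plants suffice, although maize is not excluded. If it is clearly positive, she should pursue manured maize as a candidate, alongside dung-enriched grazing, hidden baseline differences and physiology.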